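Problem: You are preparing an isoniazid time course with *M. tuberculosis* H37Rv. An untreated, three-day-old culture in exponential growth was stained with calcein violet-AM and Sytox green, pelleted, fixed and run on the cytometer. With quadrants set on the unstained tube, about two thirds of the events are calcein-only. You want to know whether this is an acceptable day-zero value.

Redraw the Sytox boundary around the whole live cluster in your dual-stained, untreated sample. Live cells carry background Sytox signal, so a line based on unstained cells can cut through them. A culture like yours should read about 90–95% calcein-only and 0–5% Sytox-only. Calcein crosses the waxy envelope well and both stains survive formaldehyde, so excusing your value as a processing loss leaves the baseline roughly 25 points too low.

1. Finish the polygons. Put over 95% of unstained cells in the double-negative gate and take the calcein threshold from them. Enclose dual-stained, heat-killed cells in the dead gate, and call the remaining upper region double-positive.
2. Check spillover with single stains. Mixtures containing 0, 25, 50, 75 and 100% killed cells should return those proportions.
3. Confirm the culture's age. Values of 60–70% suit cultures over a week old, whose cells drift into the double-positive gate. Include age-matched untreated controls throughout.
4. Restain if necessary. Dissolve a fresh vial of calcein violet-AM in 25 µl DMSO and add 0.5 µl to 100 µl of dilute culture, with Sytox at 0.2 µM. Incubate for one hour at 37°C in darkness.
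5. Pellet at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. No extra wash is needed. Validate inactivation locally before samples leave containment.
6. Read calcein at 405 nm excitation with a 450/50 filter, and Sytox at 488 nm with 530/40.

The expected range rests on one laboratory's chemostat-derived H37Rv, so verify it with a young culture if your medium differs or your cells clump. Once isoniazid is added, plate for colonies too, because staining does not establish that cells can regrow.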